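Dear colleague,

A hasty reader, seeing high phosphatase activity in a reporter mouse's kidney, would decide that the reporter gene is expressed there. After all, the assay uses heat and an inhibitor to quiet the animal's own enzymes. But some unidentified kidney enzyme can survive both, even in mice given no reporter.

Immunologists can be caught out too. They alter one residue of HLA-A2, which displays peptides to T cells, to make an unrecognisable control. Some T cells respond anyway, probably because their receptors use other contacts and need little stimulation. Both fields risk confusing "weakened" with "gone".

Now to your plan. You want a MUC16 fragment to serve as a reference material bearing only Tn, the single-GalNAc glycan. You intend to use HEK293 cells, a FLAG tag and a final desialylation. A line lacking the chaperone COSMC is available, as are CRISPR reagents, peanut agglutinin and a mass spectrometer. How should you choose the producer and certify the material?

The convenient line attacks an activity without eliminating its source, which often leaves a measurable residue. Removing COSMC is your version of heating the extract or changing one residue. The core 1 synthase, C1GALT1, is still encoded, and some may fold by itself or with other chaperones. You could end up labelling a mixture as pure. Kidney background can be estimated and subtracted, but subtraction won't take a sugar off your standard.

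COSMC knockouts can keep a little core 1, visible to mass spectrometry even when peanut agglutinin ELISA is negative. The record is mixed across labs, so check any material from that line. For a standard that must contain none, knock out C1GALT1 instead. Purify through FLAG, then search with both HexNAc (+203.0794 Da) and Hex1HexNAc1 (+365.1322 Da) on serine and threonine. Before certifying the batch, examine the peptide and intact spectra for unexplained 162.0528 Da increments.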